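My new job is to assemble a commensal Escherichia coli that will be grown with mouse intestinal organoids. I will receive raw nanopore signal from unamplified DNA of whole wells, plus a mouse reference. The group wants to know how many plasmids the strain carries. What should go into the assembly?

I can't assume that non-mouse means bacterial. With Shigella flexneri in cultured human cells, assembling all non-host reads turns host repeats into false plasmids, and selecting Dam-methylated reads removes them. My E. coli has Dam and mice don't, so I'll try that first, although the benefit isn't established here.

I'll call 6-methyladenine, subtract mouse reads, and keep those with at least one methylated Dam site. Then I'll assemble the selected and full non-mouse pools with identical quality filtering and settings. If selection gives fewer mouse-repeat contigs and a simpler graph without losing bacterial sequence, I'll count plasmids from that version.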